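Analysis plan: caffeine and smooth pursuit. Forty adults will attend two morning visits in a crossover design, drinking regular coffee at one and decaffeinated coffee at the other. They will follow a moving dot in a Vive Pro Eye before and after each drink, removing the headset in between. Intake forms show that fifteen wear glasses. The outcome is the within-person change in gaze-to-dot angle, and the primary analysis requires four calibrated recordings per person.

Calibration failure will justify exclusion only after a checked refit and retry. Glasses can press the headset's rubber light-blocking flaps against its lenses, covering the infrared illuminators even when the picture looks normal. Immediate exclusion would therefore discard trackable people.

At all four fittings, staff will fold the flaps down and confirm that the frames have not pushed them back. The headset will be warmed beforehand to limit fog. Because these precautions rest on informal observation, we will log each retry's outcome. Glasses wearers will also be summarized separately, since their gaze remains less accurate and precise.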